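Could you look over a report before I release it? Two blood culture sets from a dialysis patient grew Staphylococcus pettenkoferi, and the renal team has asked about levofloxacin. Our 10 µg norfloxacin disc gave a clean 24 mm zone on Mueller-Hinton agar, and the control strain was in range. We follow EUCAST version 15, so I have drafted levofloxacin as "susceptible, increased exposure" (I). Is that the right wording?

Hold that line of the report until you have a levofloxacin minimum inhibitory concentration (MIC). Although 24 mm clears the 17 mm staphylococcal cutoff, S. pettenkoferi normally gives around 36 mm. Yours is 12 mm short, and resistant members of this species can read 22–25 mm. Your control shows that the test ran properly, but it cannot show whether the cutoff suits the organism.

Here is what I would do.

1. Tell the renal team that levofloxacin is pending, and set up broth microdilution today.
2. Read an MIC above 1 mg/L as resistant. Your drafted wording applies if it is above 0.001 and no more than 1 mg/L.
3. If it comes back resistant, verify it with a gradient strip, then let that result overrule the disc.
4. If you cannot obtain an MIC, issue "not determined" and explain that the screen can miss resistance in this species.

The evidence is sparse, and your isolate may yet prove non-resistant. For a bloodstream infection, however, I would consider direct testing even with a large zone.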